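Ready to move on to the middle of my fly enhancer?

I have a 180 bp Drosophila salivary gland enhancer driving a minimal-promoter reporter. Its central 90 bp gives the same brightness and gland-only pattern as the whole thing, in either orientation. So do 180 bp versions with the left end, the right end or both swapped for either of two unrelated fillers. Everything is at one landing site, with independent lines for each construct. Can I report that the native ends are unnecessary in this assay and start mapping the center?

Yes on both counts. That inference goes wrong when it rests on trimming alone. Cutting off the ends creates different spacing and junctions from replacing them, and a core that works by itself can be silent between mutated flanks. The worry is greatest when the trimmed piece is dimmer or labels extra tissues, since it may be reaching the target through a broad activity that the intact element handles differently.

Your 180 bp versions settle the matter. You changed the ends at constant length, singly and together, with two fillers, and expression held. Deletion and substitution agree, so you can go ahead with ordinary mapping.

1. Take the 90 bp piece as your reference, since it is your shortest fragment that keeps the proper pattern and strength.

2. Divide it into consecutive blocks of about 10 bp and replace one block per construct, keeping the length constant. Verify each clone by sequencing.

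3. Integrate the constructs at your existing landing site, with the same promoter and reporter. Keep independent lines and confirm that each carries the transgene, especially any that show no signal.

4. Image them beside the unmutated reference at the same stage and settings. Score the glands and other tissues separately. A loss of gland signal points to an activating input, while a brighter or wider pattern points to a repressing one.

5. Confirm the interesting blocks with a second replacement sequence. If you want to say that a block is required in the whole 180 bp element, make that mutation there too.

In the write-up, state that the central 90 bp is sufficient for gland-specific reporter expression and that the native ends can be removed or replaced without a detectable effect. Keep that statement to the reporter and the stages you examined, since you have not tested the endogenous locus.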